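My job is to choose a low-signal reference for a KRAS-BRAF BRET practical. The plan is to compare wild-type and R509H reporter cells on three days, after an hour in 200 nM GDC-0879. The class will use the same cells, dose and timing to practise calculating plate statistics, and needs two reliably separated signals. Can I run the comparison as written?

An interface mutant with a missing drug response makes me pause, because breaking one thing often breaks another and muddles the explanation. Deleting noncoding DNA, for instance, can also remove transcription stops, possibly causing changes in nearby genes that get blamed on lost regulation.

Here, R509H weakens type I inhibitor binding some four- to sevenfold, so a low signal may well owe something to less bound GDC-0879. That would undermine a claim that the response requires dimers. But I'm only asking whether two samples differ reproducibly under the class's conditions. A signal lowered by poor binding serves as well as one lowered by poor dimerization.

I'll run it as written, and adopt R509H if the signals separate cleanly on all three days.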